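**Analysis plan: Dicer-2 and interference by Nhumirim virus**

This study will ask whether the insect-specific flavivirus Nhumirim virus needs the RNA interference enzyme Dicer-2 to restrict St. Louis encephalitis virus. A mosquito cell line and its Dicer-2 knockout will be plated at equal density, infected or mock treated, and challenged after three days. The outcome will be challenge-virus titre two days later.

Low challenge titres can come from cultures that the first virus has already harmed. With Binjari virus, RNAi-deficient C6/36 and Ago2-knockout Aag2 cells fall below half of uninfected viability within about four days. That harm probably inflates apparent exclusion, and it escapes both density matching and challenge-only controls. Because our virus and knockout lie outside the established cases, we will assess cell health before interpreting genotype.

1. **Starting material.** Both lines will be confirmed free of resident viruses, so that mock wells are truly uninfected.
2. **Pilot.** Each line will receive Nhumirim virus alone or mock inoculum, in triplicate. Separate plates will undergo microscopy and an MTT assay on days three and five, matching challenge and harvest.
3. **Viability.** For each line and day, relative viability will equal (infected absorbance − blank) / (mock absorbance − blank).
4. **First decision.** If the knockout loses clearly more viability, or both lines are severely affected, the genotype comparison will be classed as confounded. That classification will carry no claim about the cause of suppression.
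5. **Further checks.** If both remain comparably healthy, we will measure viability in doubly infected cultures. We will also compare intracellular Nhumirim RNA by RT-qPCR, because unequal loads would confound the comparison even in healthy cells.
6. **Primary estimate.** Exclusion will be the mean log10 titre in challenge-only wells minus that in doubly infected wells, in the RNAi-competent parent. It will be reported with its confidence interval and the corresponding viability, even if it is small or absent.
7. **Genotype analysis.** We will test the interaction between line and prior infection on log titres only if both lines stay healthy through harvest and carry similar first-virus loads.

If those conditions hold, undiminished exclusion in the knockout will count as evidence that Dicer-2 is dispensable. If they fail, we will present the parental estimate and state that the role of Dicer-2 is undetermined.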